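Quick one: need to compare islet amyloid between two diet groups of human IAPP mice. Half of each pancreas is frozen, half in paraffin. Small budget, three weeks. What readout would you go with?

I'd use thioflavin S on the paraffin sections and report amyloid as a percentage of islet area. It's cheap, standard and feasible in two weeks.

- Cut 5 µm sections at three to five levels at least 200 µm apart, aiming for 30 or more islets per mouse.
- Dewax, rehydrate and immunostain for insulin with a red fluorophore, which also gives you beta cell area.
- Stain with filtered 0.5% thioflavin S for about five minutes, rinse in 70% ethanol and then water, and mount in aqueous medium.
- Process both groups together, ideally with a known positive and a nontransgenic pancreas.
- Image every islet at fixed exposure, blinded to diet, and apply one threshold in QuPath or Fiji. Outline whole islets, because amyloid replaces insulin-positive cells.

Compare one value per mouse, accounting for sex because males develop much more amyloid, and also report the percentage of islets affected. Stain a few mice from the group you expect to be worst first, to check that there are deposits to measure.

If you lack a fluorescence microscope, use Congo red and confirm under crossed polarisers, though small deposits are harder to quantify. Save the frozen halves for insulin content, since an IAPP ELISA won't distinguish amyloid from stored hormone.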